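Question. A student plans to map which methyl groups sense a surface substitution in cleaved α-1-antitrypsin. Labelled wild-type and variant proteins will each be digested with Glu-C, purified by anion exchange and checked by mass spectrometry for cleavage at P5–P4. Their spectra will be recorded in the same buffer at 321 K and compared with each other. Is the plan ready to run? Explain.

Model answer. The baseline is a processed protein, and processing can leave marks that are mistaken for properties of whatever is compared with it. For that to happen, the two sides must carry different marks.

They do when Glu-C-cleaved antitrypsin is compared with polymer. Its inserted strand is four residues short, displacing methyl peaks by up to 0.3 ppm, so that comparison needs chymotrypsin cleavage at P1–P1′ despite the poor yield.

Here, however, both strands end at the same residue. With no mismatch in length, differences can be attributed to the substitution. The plan is ready: digest both proteins with Glu-C, calculate Δδ = √[ΔδH² + (ΔδC/4)²], and map the values.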